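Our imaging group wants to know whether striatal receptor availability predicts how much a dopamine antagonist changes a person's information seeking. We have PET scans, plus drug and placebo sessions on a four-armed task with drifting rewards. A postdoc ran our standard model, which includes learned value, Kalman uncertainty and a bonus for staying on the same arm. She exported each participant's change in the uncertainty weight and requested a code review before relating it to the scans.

Refit the behaviour with a decaying trace of the entire choice history before bringing in the scans. The stay bonus leaves repetition from earlier trials unexplained, and that repetition lowers the fitted uncertainty weight. Her exported scores may thus blend two drug effects. Reduced perseveration could offset reduced exploration, and a receptor correlation could reflect either process.

The revised code should reset a vector H to zero each session and, after evaluating each choice, apply H += α(c − H), where c marks the chosen arm with 1 and the rest with 0. The softmax inputs become β(μ + φU + ρH), with learned values μ and uncertainty bonuses U. Both ρ and probit-scaled α need hierarchical drug shifts, as do β and φ.

She should also try a simpler U, namely the number of unique other arms played since each arm's last selection. It can match or outperform Kalman uncertainty, though its superiority is unsettled. Cross-validate the four pairings of bonus and repetition term within each condition.

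Next, verify by simulation that individual changes in φ are recoverable and are not produced by changing ρ or α alone. Only then relate them to PET, remembering that φ's units differ between bonuses.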